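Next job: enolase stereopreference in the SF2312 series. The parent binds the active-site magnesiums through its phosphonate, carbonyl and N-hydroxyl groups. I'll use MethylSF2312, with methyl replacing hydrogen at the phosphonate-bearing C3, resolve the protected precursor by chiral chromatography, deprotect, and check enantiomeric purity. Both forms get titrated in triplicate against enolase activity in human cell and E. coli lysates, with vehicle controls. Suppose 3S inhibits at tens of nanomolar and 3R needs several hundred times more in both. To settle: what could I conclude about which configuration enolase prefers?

In SF2312, the C3 hydrogen lies between a carbonyl and a phosphonate, so it can exchange and scramble that centre. Replacing it with methyl removes this route, allowing the separated forms to keep their C3 configurations through deprotection and assay. The substituent priorities stay in the same order, so 3S describes the same arrangement in the parent and the analogue.

Could the methyl make the analogue a misleading stand-in? Any effect on cell entry is irrelevant in lysates. An effect on binding is possible, but to change the conclusion it would have to create or reverse a preference of several hundredfold, roughly 3.5 kcal/mol. The phosphonate, carbonyl and N-hydroxyl groups that anchor the parent to the magnesiums are all retained, and inhibition at tens of nanomolar shows that the site accommodates the methyl well in 3S. Inverting C3 moves the phosphonate relative to the chelating ring, which readily explains the weak inhibition by 3R with or without a methyl. The methyl may alter the size of the gap, but there is little reason to think it determines the direction.

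Both forms carry the same modification and face the same assay conditions, and the difference is far larger than triplicate error. Finding it in both human and E. coli lysates fits the strong conservation of the active site. The measured ratio is best treated as a minimum for the analogue, since a few tenths of a percent of 3S in the 3R sample could account for all its activity.

I could conclude that both human and E. coli enolase strongly prefer the 3S configuration, by at least several hundredfold for MethylSF2312, and reasonably infer that 3S is also the active configuration of SF2312.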